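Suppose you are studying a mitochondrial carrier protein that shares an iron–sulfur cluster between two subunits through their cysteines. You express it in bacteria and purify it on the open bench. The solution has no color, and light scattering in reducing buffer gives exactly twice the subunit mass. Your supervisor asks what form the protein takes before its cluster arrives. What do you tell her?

Tell her you don't know yet. A colorless stray metal, zinc for instance, can occupy those cysteines and pair up every molecule in your tube. Weighing the pair cannot reveal what joins it.

You need three tests. Chelate overnight in 100 mM dipicolinic acid, and remeasure beside untreated protein. Size a properly folded mutant with alanines replacing the bridging cysteines. Finally, remove the chelator and rebuild the cluster anaerobically. Monomer, monomer, then colored dimer means that cluster binding drives pairing. This lesson rests on limited evidence, so check for the metal by elemental analysis.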